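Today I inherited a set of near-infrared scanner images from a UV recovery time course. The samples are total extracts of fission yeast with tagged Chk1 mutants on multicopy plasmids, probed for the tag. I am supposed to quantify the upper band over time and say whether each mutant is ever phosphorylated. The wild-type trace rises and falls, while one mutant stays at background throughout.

I cannot read that flat trace as "never." Every time point shares the same detection limit, and wild type tells me only that its own level is visible. I need fresh untreated and irradiated cultures, harvested at the wild-type peak. I will immunoprecipitate the tag from 10 mg of protein and blot for both phospho-S345 and the tag. If even a faint induced band repeats, the answer is yes. If none appears, with comparable recovery, a responding wild type and no phospho-signal from S345A or vector, I will record "no detectable S345 phosphorylation" at that time.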